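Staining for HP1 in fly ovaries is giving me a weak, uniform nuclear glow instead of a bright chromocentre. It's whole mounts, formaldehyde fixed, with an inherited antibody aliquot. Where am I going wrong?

My best bet is the inherited antibody, since a weak, even glow is what you'd get from a tired aliquot leaving mostly background. The quickest test is to stain one batch of ovaries with old antibody, fresh antibody and no primary, all with DAPI. Look at follicle cells, where HP1a should sit on or beside the DAPI-bright spot.

1. The antibody may be degraded, too dilute or against another paralogue. Check that it recognises fly HP1a, because HP1c is euchromatic and HP1b is more widespread. The mouse monoclonal C1A9 from DSHB is the standard. Try about 1:10 to 1:50 for supernatant, or a few hundredfold for concentrate.

2. Penetration may be poor, especially if the germarium and outer cells stain better than deep ones. Tease the ovarioles apart, permeabilise in 0.5 to 1% Triton for an hour, and incubate in primary for one or two nights at 4°C with rocking.

3. Overfixation may mask the epitope, which I'd suspect if both antibodies are weak even at the surface. Use fresh 4% methanol-free formaldehyde for 10 to 15 minutes, straight after dissection.

4. Out-of-focus light may hide the foci. If the DAPI spots are also indistinct, take confocal sections near the coverslip.

If it still fails, anti-H3K9me3 will test whether antibodies are reaching the heterochromatin, though it can stain well while the HP1 epitope stays masked. A GFP or RFP tagged HP1a line avoids staining altogether, and lets you check your antibody with a far-red secondary. If the tag shows a bright chromocentre and the antibody doesn't, the staining is missing HP1a that's there.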